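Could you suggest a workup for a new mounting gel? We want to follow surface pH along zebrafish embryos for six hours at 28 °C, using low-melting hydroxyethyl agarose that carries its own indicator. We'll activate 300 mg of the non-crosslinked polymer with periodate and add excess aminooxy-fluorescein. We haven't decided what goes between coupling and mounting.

You will be trying to get a large excess of a small molecule out of a mesh that carries very little of it covalently. Such meshes can keep releasing leftovers long after the rinses look blank, probably because the associated chains retain them.

In standard agarose, unbound fluorescein can supply about a fifth of the signal even after three weeks in water. I suspect your derivative will behave similarly, though I can't promise it. If so, indicator could move into the embryo, and you would report tissue fluorescence as surface pH.

I would borrow the treatment that leaves standard agarose with no detectable mobile dye. For your amount, rinse with water, acetone and a little DMSO, then dissolve completely in 40 mL DMSO. Add acetone until no more solid forms, trying a small portion first to see that your grade precipitates. Filter, rinse and soak overnight in 400 mL acetone. Rinse with water and then acetone, and dry for two days in the dark.

Then recast some and measure fluorescence recovery after photobleaching beside a water-washed sample. Watch several 10 µm spots for 500 seconds, and one for an hour or two. If the method transfers, the purified gel should show no recovery.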